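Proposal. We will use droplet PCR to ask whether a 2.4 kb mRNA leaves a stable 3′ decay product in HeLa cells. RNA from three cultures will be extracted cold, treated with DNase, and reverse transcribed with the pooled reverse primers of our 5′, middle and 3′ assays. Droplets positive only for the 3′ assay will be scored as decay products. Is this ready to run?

Review. You are looking for pieces, using a preparation that can itself create pieces. When one template is copied from several starting points, its parts can go their separate ways although it was never cut. Your three primers can turn one whole message into separate cDNAs, including the very 3′-only species you seek. You could report a decay product that doesn't exist.

Please revise this first. Use one gene-specific primer just beyond the 3′ amplicon, with SuperScript IV and about 500 ng of RNA, which can keep regions linked over nearly 3 kb. Partition the cDNA at under 20% positive droplets. Even this can mimic fragmentation, as can one-step reactions, and reports from different labs are inconsistent. Include a synthetic full-length transcript, and confirm that its Poisson-corrected intact fraction approaches the electrophoresis figure before scoring any decay.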